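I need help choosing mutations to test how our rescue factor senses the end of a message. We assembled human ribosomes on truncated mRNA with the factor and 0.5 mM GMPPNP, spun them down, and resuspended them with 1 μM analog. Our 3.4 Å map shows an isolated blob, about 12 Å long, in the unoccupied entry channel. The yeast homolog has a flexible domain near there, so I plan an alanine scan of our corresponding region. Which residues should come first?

Choosing residues from the homolog is customary, but it assumes the blob is protein. Yours is nucleotide-sized, and the vacant channel was exposed to 0.5 mM GMPPNP, which may persist through pelleting and dilution.

Before ordering primers, fit GMPPNP, looking for base stacking and phosphates near basic residues or magnesium. Refine against one half-map and check the other. If the fit holds, report a probable reconstitution artifact, give the assembly concentration, and base no sensing mutants on it. Such retention is poorly documented, so omit or replace the analog and see whether the blob changes.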